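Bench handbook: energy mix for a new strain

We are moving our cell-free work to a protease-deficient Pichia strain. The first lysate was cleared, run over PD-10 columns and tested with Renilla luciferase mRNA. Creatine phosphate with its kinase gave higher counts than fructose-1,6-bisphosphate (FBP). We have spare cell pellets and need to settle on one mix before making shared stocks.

The usual practice is to pick the brighter reaction, but our columns bias that choice. They probably take away metabolites that FBP needs for glycolysis and that the creatine system can do without.

1. Lyse another pellet and keep half away from columns and dialysis. This step matters most, because in crude Pichia lysate FBP can overtake creatine phosphate and make around twice the protein.
2. Desalt the other half, then try each source at 20 mM in each half at 35% lysate. Use Renilla throughout, with no-mRNA blanks, so that counts are comparable.
3. Do not substitute NAD and phosphate additions for step 1, as they seem not to repair desalted lysate. Test crude reactions with and without NAD, because it can cost yield.
4. Adjust FBP together with magnesium, buffer and nucleotides, since their effects interact. Tune the creatine mix separately for fairness.
5. Repeat on independent preparations, because the expected gain rests on little evidence. Stock FBP for crude lysate if it ties or wins, and keep creatine phosphate for work requiring desalting.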